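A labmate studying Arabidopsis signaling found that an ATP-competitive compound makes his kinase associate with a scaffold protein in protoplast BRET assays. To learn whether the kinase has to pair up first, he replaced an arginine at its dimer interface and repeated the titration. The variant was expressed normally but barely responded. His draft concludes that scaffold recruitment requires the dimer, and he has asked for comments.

Breaking an interface and watching the response vanish is the customary test, but it assumes that the variant still binds the compound. An interface can be conformationally coupled to the ATP pocket. In human BRAF, one such substitution costs some inhibitors severalfold in affinity and leaves others unaffected. That evidence covers few compounds and cannot supply a correction for a plant kinase, so he needs his own binding measurement.

He should purify both kinase domains, find the Kd of a fluorescent ATP-site tracer for each, and compete it off with his compound. Then Ki = IC50 / (1 + [tracer]/tracer Kd), provided the protein is dilute enough to avoid ligand depletion. If the variant's Ki is five times higher, he should extend the protoplast titration at least fivefold and compare raw amplitudes, since a shifted curve can look flat.

He should also measure dimerization across those doses. Preserved binding with abolished dimers would support his draft. Otherwise, he should try another substitution or describe the requirement as unresolved.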